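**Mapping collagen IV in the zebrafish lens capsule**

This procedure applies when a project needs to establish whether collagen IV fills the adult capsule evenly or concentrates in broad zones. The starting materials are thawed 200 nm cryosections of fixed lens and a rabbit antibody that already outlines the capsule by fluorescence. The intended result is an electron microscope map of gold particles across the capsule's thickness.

Most people would first reach for gold anti-rabbit IgG. In such compact matrix, that can yield too few particles to map, probably because the conjugate cannot reach primaries that fluorescent secondaries can. Include a bridging antibody from the outset.

1. Refix, quench with glycine, and block overnight in 2% IgG-free BSA/PBS, since anti-goat gold can bind goat or bovine IgG in other blockers.
2. Incubate with primary overnight at 4°C, then wash away unbound antibody.
3. Add unconjugated goat anti-rabbit IgG for two to three hours, then wash. This is the essential addition, because plain IgG may reach buried primaries and present more accessible binding sites.
4. Add 12 nm gold anti-goat IgG at about 1:15 for two hours. The gold must recognize the bridge's species.
5. Wash, then secure the label with 2% glutaraldehyde.
6. Count particles against two-layer, no-primary and no-bridge sections, because support for bridging is qualitative and comes from kidney.

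Interpret only broad zones, as the bridge adds up to roughly 10–15 nm of displacement.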